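A procedure assumed to reach a whole population misleads us about the members it misses. In developing mouse cortex, small tracer injections meant to mark neurons projecting to lower brain regions miss the earliest-born group. Assigning all unmarked cells to the other projection class can then reverse the apparent birth order. The groups do not contain what their names imply.

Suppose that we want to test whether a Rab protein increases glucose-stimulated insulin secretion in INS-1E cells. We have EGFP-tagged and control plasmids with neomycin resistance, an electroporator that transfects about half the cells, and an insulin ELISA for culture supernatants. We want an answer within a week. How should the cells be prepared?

The group called "transfected" would be only partly so, and misassigned members distort any group comparison. The pulse corresponds to the injection, and cells without plasmid to the untraced neurons. Here the error should shrink the result rather than reverse it: ordinary insulin secretion from half the culture could make an active Rab seem inert.

The anatomist can add a second tracer and score neurons individually. A supernatant cannot be divided by cell of origin, so the culture must be enriched beforehand.

There is a quick precedent. In electroporated RBL-2H3 cells, 0.6 mg/ml G418 on the second day can increase the expressing share from about half to nearly 90%, exposing otherwise faint effects on secretion. Whether INS-1E cells respond as quickly needs testing.

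Let electroporated cells recover for 24 hours, then titrate G418 around that dose until 48 hours. Compare live EGFP-positive fractions with and without drug, and check that selected controls still respond to glucose. If both checks pass, select test and control cultures identically, wash off dead cells, and assay equal numbers of survivors.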